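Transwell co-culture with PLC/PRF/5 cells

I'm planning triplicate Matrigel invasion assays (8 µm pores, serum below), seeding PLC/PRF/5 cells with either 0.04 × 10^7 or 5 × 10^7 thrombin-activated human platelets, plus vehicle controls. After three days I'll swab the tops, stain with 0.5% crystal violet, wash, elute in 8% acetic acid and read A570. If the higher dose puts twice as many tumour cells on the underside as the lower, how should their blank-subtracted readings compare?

Crystal violet stains protein as well as DNA, so platelets can take up dye, and your doses differ 125-fold. At roughly 10 fL each, 5 × 10^7 platelets have the volume of a couple of hundred thousand tumour cells, and they are individually small enough to pass an 8 µm pore.

What matters, though, is how much of that material remains at elution. The platelets start above a Matrigel layer that covers the pores, and thrombin activation makes them clump and stick there. They don't invade as tumour cells do, so swabbing should remove the great bulk, and washing will clear loose ones that slip through. Having no nuclei, the remainder stain comparatively weakly. Using platelet-only inserts at each dose as your blanks takes out most of that residual signal.

The higher dose should therefore give about twice the blank-subtracted A570 of the lower. Eluted dye is roughly proportional to cell number, provided you use equal elution volumes and dilute any samples that exceed the reader's linear range.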